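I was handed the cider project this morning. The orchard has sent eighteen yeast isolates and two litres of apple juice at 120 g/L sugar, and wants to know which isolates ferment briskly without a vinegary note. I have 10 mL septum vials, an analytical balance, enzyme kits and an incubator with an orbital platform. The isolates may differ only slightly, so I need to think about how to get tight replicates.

I should put 5 mL in each vial and leave the platform off. My instinct was to mix for uniformity, but in vented vials this small, shaking makes replicates disagree more, probably by bringing in oxygen.

It would also distort the very trait the orchard cares about. In grape must, shaking 5 mL usually lowers acetic acid, while shaking 3 mL sends both acetic acid and acetaldehyde far beyond wine levels. The balance wouldn't alert me, since either fill can give the same mean CO2 curve as a larger shaken fermenter.

Here is what I will do.

1. I'll sterile-filter the juice and inoculate each 5 mL with 2 × 10⁶ viable cells/mL.
2. I'll cap tightly, insert a 26G needle and stand the vials at 24 °C.
3. I'll weigh at the start and two or three times daily, divide mass loss by juice volume, and smooth with loess at span 0.45.
4. Theoretical CO2 is 0.482 × 120, or 57.8 g/L. I'll take lag as the time to 2 g/L and subtract it from the times to 35%, 50% and 80% of theoretical.
5. I'll compare end products only after confirming sugar is below 1.5 g/L.

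Static 5 mL is the most repeatable setup tested, but that rests on narrow evidence from wine yeast, and results elsewhere are mixed. Apple juice needs its own pilot, so I'll first run four isolates in six replicates, both still and shaken. For each trait I'll calculate the coefficient of variation (CV = 100 × standard deviation / mean) within isolates and average across them. Then I'll sum those averages separately for kinetics and metabolites and keep the condition with the lowest totals.

I want total CO2 loss to have a CV under about 3%. If all the isolates exceed wine's usual 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid, which are only rough guides for cider, I'll suspect air.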